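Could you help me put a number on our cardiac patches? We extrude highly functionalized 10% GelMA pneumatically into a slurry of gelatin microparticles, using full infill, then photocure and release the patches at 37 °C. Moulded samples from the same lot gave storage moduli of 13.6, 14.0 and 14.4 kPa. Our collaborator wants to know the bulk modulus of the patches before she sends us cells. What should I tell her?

GelMA printed in a gelatin particle bath can be more than ten times softer than the same ink cured in a mould, even at full infill. The likely reason is that particles get caught in the ink and leave pores when they melt. Modest corrections for dilution and porosity predict only about a threefold drop, so they would badly overstate your stiffness.

1. Give her a provisional figure by dividing the moulded value by 15–20. From 14 kPa, that is about 0.7–0.9 kPa. Tell her that this indicates only the order of magnitude and that the true value could be lower.

2. Make about three independent print batches, recording the extrusion pressure and casting some of the same ink each time. Prints vary more than castings, so your three close readings understate the uncertainty.

3. Remove the bath and take 8 mm punches from both groups. Measure G′ on parallel plates faced with sandpaper, using 37 °C, 1% strain and 0.1 rad/s throughout.

4. Keep extra samples in her culture medium at 37 °C for a day. Weigh them, freeze-dry them and divide wet mass by dry mass. Avoid phosphate-buffered saline, which can exaggerate swelling. A ratio around twice that of the castings fits a severe loss of stiffness. Do not apply concentration-squared scaling to it, because that would imply only a fourfold loss.

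5. Send her the measured patch modulus with its spread between batches. Use your own cast-to-print ratio from then on, and recheck it whenever the supplier, lot or bath changes.

6. Measure again during culture, since vigorously growing cells can soften a construct within a week.

The direct measurement matters most. The planning factor has little support beyond thin slabs of one formulation, and dilution or weaker curing may contribute alongside pores. Also tell her that cells may feel a local stiffness different from the bulk value.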